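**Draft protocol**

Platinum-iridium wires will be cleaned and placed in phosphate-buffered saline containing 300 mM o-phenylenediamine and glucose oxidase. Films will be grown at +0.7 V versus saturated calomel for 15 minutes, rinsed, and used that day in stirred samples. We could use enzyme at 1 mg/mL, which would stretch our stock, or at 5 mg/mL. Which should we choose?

**Comments**

Thinning a bath that both seals and loads a coating can be a false economy, since the coating may close with little catalyst inside. In these sensors, though, that loss follows dilution of the monomer. At 10 mM, sensitivity can fall roughly fiftyfold behind a sound ascorbate barrier, despite more enzyme per monomer. Labs disagree on this, so anyone lowering the monomer should check it.

Your monomer stays at 300 mM in both options, and there fivefold less enzyme can give the same sensitivity. Take the cheaper option.

1. Prepare 300 mM monomer with 1 mg/mL enzyme.
2. Deposit for 15 minutes and rinse, as drafted.
3. Run the usual glucose and ascorbate calibrations, and measure your samples.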